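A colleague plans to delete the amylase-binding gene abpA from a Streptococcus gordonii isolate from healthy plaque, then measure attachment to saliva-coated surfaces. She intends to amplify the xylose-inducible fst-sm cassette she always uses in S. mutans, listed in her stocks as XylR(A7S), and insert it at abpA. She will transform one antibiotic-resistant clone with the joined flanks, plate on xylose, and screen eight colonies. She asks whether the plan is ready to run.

The plan needs a different cassette and a selection test before the second transformation.

The A7S and A7T versions both select strongly in S. mutans, so her experience gives her no reason to prefer either. In S. gordonii DL1 at spxB, however, A7T cuts colony counts about a thousandfold and A7S gives essentially no selection. The one differing repressor residue may be responsible, although a second mutation has not been excluded. If her isolate behaves like DL1, unedited cells will cover her plates, and eight colonies could easily contain no deletion.

I recommend these steps.

1. Build the insertion with the XylR(A7T) cassette, IFDC4. This is the most important change.
2. Keep several independent clones and confirm that the cassette sits at abpA. Antibiotic resistance says nothing about whether xylose will stop their growth.
3. Sequence the whole cassette in those clones, both to confirm the allele and to catch mutations picked up during transfer.
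4. Plate dilutions of each clone with and without 1% (wt/vol) xylose. Her strain and locus are both new, and even A7T fails at some sites, including galK in S. sanguinis SK36.
5. Include the cassette-free parent, to see whether xylose itself affects growth, and a known working strain, to confirm that the plates select.
6. Divide each titer without xylose by the titer with it. Accept a clone that grows normally without xylose and drops roughly a thousandfold or more. A poor ratio identifies a clone to reject, but does not tell her why it failed.
7. If none passes, rebuild the cassette independently. If that also fails, move to another variant or selection method.

Once a clone passes, she should freeze it, transform it with the joined flanks, select on 1% xylose, and confirm the deletion before starting the attachment assays.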